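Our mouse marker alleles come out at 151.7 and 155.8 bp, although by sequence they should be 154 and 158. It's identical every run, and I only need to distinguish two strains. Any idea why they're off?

Nothing is wrong. Assuming you're sizing by capillary electrophoresis, an offset of a couple of bases is routine, because the instrument estimates length from how fast your fragment migrates relative to the size standard. Your product and the standard differ in base composition and fluorescent dye, so they move slightly differently even at the same true length. The decimals simply come from interpolating between the standard's peaks.

The polymer, run temperature and choice of standard also influence the offset, and Taq often adds an extra A, so the reported size reflects several small effects together. What matters is that both alleles are shifted by almost the same amount, 2.3 and 2.2 bases, and that their 4.1 base separation matches the expected four.

Set your bins on the observed sizes, 151.7 and 155.8, with about 0.5 bases either side, and label them by strain. Include DNA from each parental strain on every plate, plus an F1 or a 1:1 mixture if you'll be scoring heterozygotes, so you know what both alleles look like together. There's no need to sequence the products or change the PCR.

If you ever change the dye, size standard, polymer or instrument, rerun those controls and reset the bins, since the apparent sizes may move.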